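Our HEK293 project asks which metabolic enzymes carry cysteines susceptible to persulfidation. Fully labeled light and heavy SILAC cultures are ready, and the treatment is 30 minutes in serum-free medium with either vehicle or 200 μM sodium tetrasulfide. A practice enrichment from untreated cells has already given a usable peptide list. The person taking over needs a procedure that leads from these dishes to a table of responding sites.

Short treatments are a concern when the donor is NaSH or Na₂S, which can leave nearly every quantified site unchanged. Those salts can raise total persulfidation in other cells over 1 to 24 hours, and the disagreement between labs is unexplained, so anyone using them should pilot them beside a polysulfide. Sodium tetrasulfide is already a polysulfide and modifies reduced thiols directly. It suits this mapping project, so proceed as planned.

1. Treat four replicate pairs, swapping labels in two, so that label effects cannot pass for a response.
2. Quench with trichloroacetic acid and label with iodoacetyl-biotin under denaturing conditions. Acid halts thiol exchange, and denaturation exposes buried cysteines.
3. Mix the light and heavy samples, digest, and save some input before streptavidin capture. Digesting first lets each peptide be captured separately from the rest of its protein.
4. Elute with TCEP, then alkylate with iodoacetamide. Persulfide peptides are held through a disulfide and come off, while ordinary thiol peptides stay bound.
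5. Divide each treated-to-vehicle ratio by the median ratio of non-cysteine input peptides. Most enriched peptides should rise, so centering the eluate would remove the effect.
6. Discard eluted peptides without cysteine. They cannot carry a persulfide and may exceed 40% of the list.
7. Count bead-retained peptides carrying both the biotin and iodoacetamide labels to check for disulfide-linked false positives. Expect about 1-2%.
8. Require quantification in three replicates, an increase of at least 1.3-fold, and p ≤ 0.05 in a one-sample t-test of log ratios. A few scattered hits may be noise unless they survive multiple-testing correction.
9. Plot the ratios to confirm the broad upward shift, since that expectation rests on one cell line, dose, and duration. If the plot is flat, inspect reagents, enrichment, and normalization.
10. Report passing sites as susceptible to polysulfide. Detection favors abundant proteins, so missing enzymes may still respond.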